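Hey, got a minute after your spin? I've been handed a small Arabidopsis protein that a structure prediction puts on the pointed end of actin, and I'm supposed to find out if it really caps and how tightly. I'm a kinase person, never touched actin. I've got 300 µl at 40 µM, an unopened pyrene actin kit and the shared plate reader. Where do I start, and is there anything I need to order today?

Sure! Start by testing whether it slows growth from filaments whose fast (barbed) ends are blocked, so only pointed ends can grow. Order gelsolin today as the blocker, plus unlabeled actin and black half-area plates. You have enough protein, but freeze it in small aliquots.

Dilute the actin in the kit's low-salt G-buffer, leave it on ice overnight, and ultracentrifuge it to remove oligomers. Make seeds by polymerizing 10 µM unlabeled actin with 50 nM gelsolin for an hour or two, keeping 0.2 mM calcium present because gelsolin needs it.

For each 50 µl well, combine 2 µl of seeds with your protein and polymerization buffer, then start with monomers at 2 µM final (10% pyrene). Read for 30 to 60 minutes at 365 nm excitation and 407 nm emission, and check today that the reader can do that. Practice without your protein until seeded wells clearly outrun unseeded ones.

Then run threefold dilutions from 5 µM to about 1 nM, keeping storage buffer constant. Fit the initial slopes as you would a kinase IC50 to get an apparent Kd. Don't substitute the kit's depolymerization assay for this, since some cappers need far more protein to slow shrinkage than to block growth.

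The essential control is seeds without gelsolin. A pointed-end capper should barely affect those, so slowing there suggests it binds monomers or barbed ends. If nothing happens anywhere, try plant actin before giving up, since kits normally use rabbit muscle actin.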